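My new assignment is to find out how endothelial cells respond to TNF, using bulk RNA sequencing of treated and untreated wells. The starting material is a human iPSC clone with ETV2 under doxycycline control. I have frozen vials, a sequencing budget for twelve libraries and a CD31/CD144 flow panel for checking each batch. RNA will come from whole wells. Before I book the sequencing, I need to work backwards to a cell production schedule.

Whole-well RNA averages over every cell present, so unconverted cells could dilute the TNF response or contribute one of their own. My first job is therefore a clean induction, and that depends above all on the medium.

I would naturally reach for Advanced DMEM/F12 with GlutaMAX and ascorbate, but then only around a third of my cells might be endothelial. With mTeSR, about one in five would still be something else. Plain DMEM/F12 should take a dense culture above 95%. Insulin reduces purity and is already in the Advanced formulation, although it cannot explain everything, because mTeSR has it as well. I must leave ITS and standard B-27 out of the induction.

On day −1, I will put 2 million dissociated cells into each Matrigel-coated well of a six-well plate, using mTeSR plus 10 µM Y-27632. On day 0, provided they are almost confluent, I will wash them and switch to plain DMEM/F12 with 1 µg/mL doxycycline and no serum or growth factors. Days 1 and 2 get fresh changes of that medium.

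On day 3, I want continuous cobblestones without colony-like clumps. I will lift the cells with Accutase, count them and measure CD31+CD144+ purity. A poor batch sends me first to the bottle label and my day 0 confluence.

I will recover fewer cells than I plate. My planning number is viable harvest multiplied by double-positive fraction, divided by cells seeded. Growth comes afterwards, with two days on collagen IV in human endothelial serum-free medium, 2% B-27 and 20 ng/mL FGF2.

The evidence covers few lines, so I will first run 1, 2 and 3 million cells per well on three separate occasions, then set batch limits. Since markers do not prove maturity, I will confirm a TNF response in expanded cells before making libraries.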